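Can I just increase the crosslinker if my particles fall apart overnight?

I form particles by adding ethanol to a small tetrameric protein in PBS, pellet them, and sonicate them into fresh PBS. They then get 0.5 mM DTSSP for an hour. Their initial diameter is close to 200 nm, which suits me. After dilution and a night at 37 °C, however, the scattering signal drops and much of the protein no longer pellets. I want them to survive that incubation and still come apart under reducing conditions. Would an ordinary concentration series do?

Yes, a concentration series is the right experiment. Extra DTSSP is a recognized size concern when it is in the mixture during ethanol desolvation, where it can enlarge the particles as they form. You add yours after collecting them and returning them to PBS, so that concern gives you no reason to hold the dose down. Your symptoms suggest too little fixation.

1. Make enough particles for the whole series by your existing procedure. Pool and disperse them in PBS, measure their size, and divide them into equal portions. Keep Tris and glycine out at this stage, because they compete for the reagent.

2. Let the DTSSP vial reach room temperature before opening it, and dissolve the powder just before use. It hydrolyzes in water, so an old solution could itself explain weak fixation.

3. Treat portions with 0.5, 1, 2.5 and 5 mM, and leave one untreated. Stir for one hour at 4 °C.

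4. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes.

5. Centrifuge at 20,000 × g for 30 minutes at 4 °C, and sonicate each pellet into the same volume of buffer. Record protein recovery and the size distribution, looking for clumps as you would after any crosslinking reaction.

6. Dilute to matched protein concentrations and incubate overnight at 37 °C. Repeat the scattering measurement with unchanged settings, then spin again and assay both pellet and supernatant.

7. Run samples on SDS-PAGE with and without reducing agent. Well-fixed material should largely remain near the top without reduction and return to monomers with it.

Choose the lowest concentration that survives your incubation and still dissociates on reduction. The amount needed depends on the protein and its accessible lysines, so confirm your choice with independently prepared batches.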